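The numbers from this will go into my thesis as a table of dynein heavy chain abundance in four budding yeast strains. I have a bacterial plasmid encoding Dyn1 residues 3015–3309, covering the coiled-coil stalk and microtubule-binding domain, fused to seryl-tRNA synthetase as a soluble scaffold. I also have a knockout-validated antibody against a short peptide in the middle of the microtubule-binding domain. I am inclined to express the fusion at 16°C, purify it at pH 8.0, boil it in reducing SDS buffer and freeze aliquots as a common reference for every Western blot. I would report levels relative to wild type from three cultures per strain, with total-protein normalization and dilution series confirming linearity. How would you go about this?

The fusion should be roughly 80 kDa, whereas Dyn1 is about 470 kDa, so the two will leave the gel and reach the membrane with different efficiencies. That would matter if we converted band intensity into molecules per cell. Our table contains ratios to wild type, however, and when a strain and wild type are each divided by the reference on their blot, the reference cancels. We end up comparing heavy chain with heavy chain, and uneven transfer should mostly appear as scatter among replicates.

The stalk could also misfold or settle into a different coiled-coil register on the synthetase scaffold, changing its affinity for microtubules. But we are boiling it in reducing SDS and detecting a short peptide, so we need only an intact linear epitope. Expression at 16°C and purification at pH 8.0 should preserve that, and frozen aliquots from one batch should present it consistently. Even modest loss during storage would drop out of the ratios.

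Could something other than intact Dyn1 supply the signal in the yeast lanes? The knockout validation makes an unrelated protein unlikely. Breakdown products carrying the microtubule-binding domain would react, but substantially shorter ones will run below the band we measure, as would any fusion spilling over from a neighboring well.

A real difference between strains could be flattened if the signal saturated, or if a loading control changed along with dynein. Dyn1 is scarce, so heavy loading is tempting, but the dilution series will show whether half as much lysate gives half the signal. Total-protein normalization avoids relying on any single housekeeping protein. Three cultures will leave small differences uncertain, although that limits precision without biasing the estimates.

We can be fairly confident that this design will give a sound table of relative abundance, since the reference only has to be a reproducible source of denatured epitope. We should make the fusion and run the blots as planned.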